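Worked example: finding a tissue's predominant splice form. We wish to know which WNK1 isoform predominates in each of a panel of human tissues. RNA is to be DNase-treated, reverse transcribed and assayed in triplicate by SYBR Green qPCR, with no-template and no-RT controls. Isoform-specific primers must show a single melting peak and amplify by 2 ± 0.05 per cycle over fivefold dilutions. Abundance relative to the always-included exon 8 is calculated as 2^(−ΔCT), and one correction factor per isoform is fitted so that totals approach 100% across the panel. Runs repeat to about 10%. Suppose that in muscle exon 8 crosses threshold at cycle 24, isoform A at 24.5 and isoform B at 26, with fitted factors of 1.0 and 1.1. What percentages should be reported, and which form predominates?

Isoform A lies 0.5 cycles behind exon 8, giving 2^(−0.5) × 1.0 = 71%. Isoform B lies two cycles behind, giving 2^(−2) × 1.1 = 27.5%. The total is about 98%, and A leads by roughly 2.6-fold.

Could imperfect doubling undo this? A primer pair amplifying by 2.05 instead of 2 accumulates about a 1.8-fold bias over 24 cycles, so the possibility deserves a check. However, that bias is nearly constant for a given pair at similar threshold cycles, and it is what the fitted factors absorb. Factors of 1.0 and 1.1, with a total near 100%, suggest that little correction was needed. What remains is about 2.5% for each cycle by which a sample differs from the panel's typical value. Over a few cycles, that is comparable to the 10% repeatability and far too small to close a 2.6-fold gap.

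The straightforward calculation holds. We report about 71% A and 28% B, each uncertain by roughly a tenth of its value, and isoform A predominates in muscle.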